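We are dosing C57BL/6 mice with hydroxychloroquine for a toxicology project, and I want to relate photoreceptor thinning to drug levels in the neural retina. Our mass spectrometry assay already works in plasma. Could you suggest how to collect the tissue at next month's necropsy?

Fix the eyes briefly before dissecting. Hydroxychloroquine accumulates in melanin, which clings to freshly peeled retina. At a hundredfold concentration difference, 1% carryover doubles your reading.

Take any ocular fluids before enucleation, immerse the globe in 10% neutral buffered formalin at room temperature, then lift off the firmed retina. Rat eyes need 90 minutes, so pilot that timing in mice and check separation histologically.

Drug retention also needs testing in mice. Compare unseparated posterior tissue from fixed and fresh fellow eyes, remembering that agreement cannot exclude redistribution between layers.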